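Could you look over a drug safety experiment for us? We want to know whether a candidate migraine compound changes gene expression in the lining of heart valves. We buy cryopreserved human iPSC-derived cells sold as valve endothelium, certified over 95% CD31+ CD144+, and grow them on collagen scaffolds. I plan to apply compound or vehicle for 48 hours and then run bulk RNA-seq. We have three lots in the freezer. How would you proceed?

A quick analysis could report a vascular drug response as a valve effect, or miss a real effect through dilution. Your certificate establishes only that the cells are endothelial, and valve protocols produce vascular cells too.

I would separate them before seeding. Let the thawed cells recover, then label them alive for CD144, LEPR and CLDN5, adding a viability dye. Use antibodies that bind outside the cell, with a vascular control to expose false CLDN5 negatives. Among viable CD144+ singlets, use fluorescence-minus-one tubes to define LEPR+ CLDN5− endocardial cells and CLDN5+ vascular cells. Note their proportions in each lot. Don't swap LEPR for NPR3, a chamber marker that valve endothelium lacks.

Spend one vial on a pilot, because evidence for this sort is narrow and may not extend to your supplier's cells. By qPCR, both populations should have CDH5, with LEPR and TMEM108 favoring the endocardial one, and CLDN5 and PREX2 the vascular one.

Then seed them separately and give each compound or vehicle. Report findings for fetal-like, endocardial-enriched cells, as the gate also retains chamber endocardium.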